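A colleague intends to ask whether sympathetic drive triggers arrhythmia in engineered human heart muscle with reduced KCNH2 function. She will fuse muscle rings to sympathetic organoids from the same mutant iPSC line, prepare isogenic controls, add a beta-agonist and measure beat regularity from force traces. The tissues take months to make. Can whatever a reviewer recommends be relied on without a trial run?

The plan needs a second challenge. With p.R744del or p.G749A in both muscle and organoid, isoprenaline accelerates beating without disturbing it. Nicotine under atropine, used to stimulate the neurons, makes those tissues irregular, but not their isogenic controls. She should proceed as follows.

1. Prepare all-control, all-mutant and control-muscle/mutant-organoid tissues, plus neuron-free mutant rings. A workable schedule places day-40 organoids in four-week rings, followed by six weeks in 1:1 neural and cardiac media.
2. Record baselines at the calcium concentration giving half-maximal force.
3. Challenge innervated tissues with 30 µM nicotine under 100 nM atropine, and separately with 1 µM isoprenaline.
4. Compare the standard deviation of interbeat intervals with baseline and across genotypes. The first 30 seconds is a workable window. Look for extra beats, since changing rate also changes variability. Irregularity in the mixed tissues would point to a contribution from the mutant organoid.
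5. Give neuron-free mutants nicotine under atropine. Some are irregular at rest, so suspect a direct drug effect only if they worsen from their own baseline.
6. Confirm that nicotine under atropine accelerates innervated controls and that propranolol reverses the acceleration.

She needs no pilot to adopt these comparisons, or to accept that a negative isoprenaline result cannot exclude sympathetic triggering. The outcome in her own line is less certain, because the effect is established for those two variants in one genetic background. Coupling and direct drug action must also be checked in her hands, which steps 5 and 6 do within the main experiment. She should allow for roughly 30% nonresponders, even 8–10 weeks after fusion.

She should go ahead with both challenges and, if only innervated mutants given nicotine turn irregular, retain the neurons in later work.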